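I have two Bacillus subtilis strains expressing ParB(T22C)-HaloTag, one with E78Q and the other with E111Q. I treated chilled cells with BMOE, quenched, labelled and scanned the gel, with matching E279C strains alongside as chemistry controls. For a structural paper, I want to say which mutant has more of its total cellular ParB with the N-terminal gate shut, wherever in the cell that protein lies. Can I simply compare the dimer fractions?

Yes, you can. Dimer fraction misleads when it is read as chromosome loading, because localized wild-type ParB is apparently often open, while hydrolysis mutants also close off DNA. You are asking about shut gates anywhere in the cell, which is what this cross-link reports.

For each lane, divide all dimer bands by total ParB signal, counting internally cross-linked protein as monomer. Confirm that E279C reacts similarly in both backgrounds, then compare the mutants across independent cultures. Describe the result as relative gate closure, since BMOE may not capture every closed clamp.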